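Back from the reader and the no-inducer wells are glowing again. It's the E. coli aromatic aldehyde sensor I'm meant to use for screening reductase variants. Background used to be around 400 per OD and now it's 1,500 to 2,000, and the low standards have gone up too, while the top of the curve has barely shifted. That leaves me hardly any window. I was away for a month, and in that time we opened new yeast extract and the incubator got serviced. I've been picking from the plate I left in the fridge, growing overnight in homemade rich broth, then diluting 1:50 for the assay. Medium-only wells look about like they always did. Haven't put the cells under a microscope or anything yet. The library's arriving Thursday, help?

My first suspect is the month-old plate, with the new yeast extract close behind. Old plates can give you stressed cells or leaky mutants, while a new extract can contain inducers. Normal medium-only wells rule out broth fluorescence, but not induction.

Streak from the freezer stock today. Then grow three fresh colonies and three from the old plate, each in the new broth and in old-lot or borrowed broth, and assay zero, low and saturating aldehyde. If background follows the plate, discard it. If it follows the broth, change lots or use M9 with glycerol and any required supplements, which is worth including now. To save a day, start overnights directly from the frozen stock too.

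If everything stays high, suspect the incubator, so put an independent thermometer in tonight and check the shaking speed. Look at your streaks under blue light as well, since mixed brightness or colony shapes suggest mutants or contamination. Your fallback is retransforming verified sensor plasmid into fresh host.

Make the library's host cells only from a culture that reads near 400 again. If that slips past Thursday, keep the library frozen for a few days, because screening with this window would lose real hits.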